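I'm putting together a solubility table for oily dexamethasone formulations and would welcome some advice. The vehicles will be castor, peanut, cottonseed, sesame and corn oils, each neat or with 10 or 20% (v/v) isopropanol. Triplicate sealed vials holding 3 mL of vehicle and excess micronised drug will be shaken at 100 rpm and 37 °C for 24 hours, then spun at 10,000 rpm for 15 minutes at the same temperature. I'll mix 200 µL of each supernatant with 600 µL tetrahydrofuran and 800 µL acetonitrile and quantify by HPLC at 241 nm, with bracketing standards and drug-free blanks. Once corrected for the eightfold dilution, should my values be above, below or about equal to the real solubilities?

The first thing to weigh is whether 24 hours is enough in viscous oil, since incomplete dissolution would give low values. Neat castor oil is your worst case, at roughly 300 mPa·s, giving a drug diffusion coefficient of around 10⁻⁸ cm²/s. With particles a few micrometres across and several mg/mL of dispersed excess, saturation should still be approached in minutes to tens of minutes. Dissolution would have to be tens of times slower to matter, which is unlikely unless the powder remains caked. The other oils and the isopropanol blends are thinner and should be faster.

The opposite risk is that fine particles survive centrifugation and then dissolve in your diluent. Assuming roughly 9,000 g, a 2 µm particle travels about 2 cm in 15 minutes in castor oil and around ten times farther in the other oils. Most of the solid mass should therefore clear the upper layer. Some fines could linger in neat castor oil, but it should also be the best solvent among the neat oils, which limits their relative contribution. A second spin of that supernatant would check this cheaply.

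Your corrected values should be about equal to the real solubilities at 37 °C. The eightfold factor is right, the tetrahydrofuran helps keep oil and drug dissolved together, and your blanks will reveal oil peaks at 241 nm. Vortex initially to wet the powder, and sample the upper supernatant while warm with a positive-displacement pipette so that the full 200 µL is delivered.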